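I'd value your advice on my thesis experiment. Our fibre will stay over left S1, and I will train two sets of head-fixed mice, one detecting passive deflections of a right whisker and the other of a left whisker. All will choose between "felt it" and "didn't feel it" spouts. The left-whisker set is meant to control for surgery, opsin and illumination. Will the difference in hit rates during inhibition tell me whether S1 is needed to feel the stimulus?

It won't by itself, because inhibition pushes your groups in opposite directions. Silencing opposite the whisker favours "didn't feel it", whereas silencing on the same side favours "felt it", even without movement. The gap therefore overstates any impairment. Not every lab gets the same result, so measure both effects yourself.

Start by comparing lit and interleaved unlit trials within each group, at amplitudes covering zero and the threshold region. Verify inhibition electrically, and test light that the mice can see but that cannot reach cortex.

Plot raw choices and false alarms, then calculate d′ as z(hit rate) − z(false-alarm rate). This lets you see the near-threshold sensitivity loss that accompanies the contralateral bias. Use a separate cohort with swapped spouts to learn whether the shift follows meaning or movement.

Your left-whisker mice are controls only if confirmed inhibition leaves their "felt it" rates and false alarms unchanged, with tight confidence limits. If those shift, map right S1 too, add an equally powered fibre, and check that joint silencing largely cancels the bias before claiming lost sensation.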